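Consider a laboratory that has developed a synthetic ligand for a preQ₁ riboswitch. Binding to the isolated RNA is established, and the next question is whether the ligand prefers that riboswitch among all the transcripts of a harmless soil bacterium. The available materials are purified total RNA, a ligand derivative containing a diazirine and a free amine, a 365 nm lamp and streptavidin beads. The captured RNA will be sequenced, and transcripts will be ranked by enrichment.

Sequencing measures each transcript's share of the captured pool, so indiscriminate capture can hide a well-recovered target. Desthiobiotin present during irradiation can cause this, apparently through weak tag or linker contacts. Successful competition at the target does not rule it out. Acylate the amine with 4-pentynoic acid NHS ester, crosslink this alkyne probe, and click on desthiobiotin afterwards, tolerating a loss of around half. Measure enrichment against a matched probe that omits the ligand. Because the supporting evidence is narrow, confirm by RT-qPCR that this control recovers almost nothing and that unrelated transcripts stay low.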